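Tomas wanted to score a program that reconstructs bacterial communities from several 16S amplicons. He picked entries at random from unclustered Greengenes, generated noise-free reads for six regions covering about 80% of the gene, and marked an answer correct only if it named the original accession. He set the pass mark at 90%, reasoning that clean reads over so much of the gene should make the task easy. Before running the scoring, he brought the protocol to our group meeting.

Our review found that a faultless program could fail this test. Only around 40% of these references can be pinned down by such a panel, although that improves on the 20% or so for V4. The others generally share their visible sequence with a relative, leaving the software to guess.

We asked Tomas to establish what is knowable first. After fixing his treatment of duplicates and ambiguous bases, he should extract predicted amplicons from the whole database, accepting about two mismatches per primer and keeping only read bases outside the primers. Entries that agree everywhere, including in which regions fail, form one group. The amplified singletons, as a fraction of all entries, give p. He needs this count because the 40% figure is specific to one database and primer set.

He should then score precision and recall on groups, and demand exact accessions only for singletons. If he wants 300 of those with 99% probability, he needs Np − 2.33√(Np(1−p)) ≥ 300, or about 860 random draws when p is 0.39.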